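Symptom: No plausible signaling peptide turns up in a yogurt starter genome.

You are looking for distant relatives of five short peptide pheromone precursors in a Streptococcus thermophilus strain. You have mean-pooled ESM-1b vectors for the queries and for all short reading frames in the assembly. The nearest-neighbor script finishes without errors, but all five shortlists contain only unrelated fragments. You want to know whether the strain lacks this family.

Check the script's metric. Cosine can miss a divergent relative with every query at genome scale, so these lists say little about absence. Euclidean distance on unit-length vectors gives the same ranking.

To fix this, reload the raw vectors, sum the absolute coordinate differences between each query and reading frame (Manhattan distance), and rank from lowest to highest.

This advice comes from microcins, and experience elsewhere is mixed. Spike your known precursors into the full genome set, ignore self-matches, and use a metric that lets them find each other within the top five.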